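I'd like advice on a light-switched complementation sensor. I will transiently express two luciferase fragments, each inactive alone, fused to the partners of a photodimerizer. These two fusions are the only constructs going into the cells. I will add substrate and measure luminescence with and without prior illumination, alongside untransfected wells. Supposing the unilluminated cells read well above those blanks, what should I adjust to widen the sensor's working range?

Look at association between the two fusions. A different starting point is needed for light-inducible split-Cas13 editors carrying an intact hyperactive ADAR2 deaminase. That enzyme, when transiently overexpressed, restores some stop-codon reporter signal without its partner or a guide, so the deaminase-bearing half must be tested alone.

Your cells receive no editing enzyme, and neither luciferase fragment works alone. Luminescence above the blank therefore requires the fragments to come together, and the usual troubleshooting applies.

Compare the complete sensor with a matched pair in which the dimerizer cannot bind, keeping expression comparable and protecting dark wells from stray light. If the dark signal persists, it points to the luciferase fragments associating by themselves. If it falls away, it points to the dimerizer binding in darkness. Read the working sensor in both light and darkness for each redesign, and calculate induction against its own dark value.

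Change whichever pair the comparison implicates, and keep the version that lowers dark luminescence while leaving enough illuminated signal to measure.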